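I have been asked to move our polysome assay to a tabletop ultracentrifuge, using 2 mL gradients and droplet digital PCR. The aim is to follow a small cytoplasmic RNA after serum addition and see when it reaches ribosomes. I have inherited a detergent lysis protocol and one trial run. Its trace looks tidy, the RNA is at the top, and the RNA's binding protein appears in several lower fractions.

Before scheduling time points, I need to know whether the complex survives the assay. The mismatch with its protein suggests it does not. A shorter spin cannot undo dissociation during lysis, and digital PCR would simply count the released RNA precisely.

My working condition will be 2% formaldehyde on intact cells for 10 minutes at room temperature, stopped with 100 mM glycine. Borrowing a gentler initiation factor recipe could leave me with the same false negative. I will also need sonication on ice to open the cells, which the polysomes can withstand once fixed. Fractions will get proteinase K and heat before RNA purification.

That concentration is unproven for my RNA, so I will bracket it with 0, 0.5, 1 and 3%. My score is copies from 40S downward divided by copies in the whole tube. I want the plateau or, failing that, the last dose that lyses well. Peaks will spread, but I can place them by rRNA without backing off.

I will check that the partner follows and an unrelated RNA does not, then hold the dose constant and report relative comigration over time.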